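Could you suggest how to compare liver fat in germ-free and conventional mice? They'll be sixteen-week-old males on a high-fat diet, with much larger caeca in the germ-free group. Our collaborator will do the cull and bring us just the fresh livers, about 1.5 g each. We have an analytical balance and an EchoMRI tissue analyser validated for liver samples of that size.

The analyser is the obvious choice, though it reports on everything in the tube, and a pooled measurement exaggerates its target if something else contributes. Sludge tests overstate biodegradation that way, by counting carbon that has probably only stuck to solids.

With whole germ-free mice, EchoMRI reads a variable amount of the enlarged caecum as fat, which is why their adiposity is best judged from blindly dissected depots. But that error requires caecal contents inside the instrument. You'll be loading only liver, so the donor's caecum cannot add to the signal.

Use the tissue analyser in the ordinary way. Run its routine calibration, blot and weigh each liver, and scan at the specified temperature. Compare the groups on fat per liver and per gram of tissue.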